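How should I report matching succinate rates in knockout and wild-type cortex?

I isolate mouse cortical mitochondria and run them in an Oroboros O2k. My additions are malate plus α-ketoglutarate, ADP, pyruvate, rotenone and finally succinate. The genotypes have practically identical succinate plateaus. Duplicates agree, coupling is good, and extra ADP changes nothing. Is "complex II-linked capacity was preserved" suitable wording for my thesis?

Best answer: That claim needs a repeat with glutamate. For now, write: "Succinate-supported respiration in the presence of α-ketoglutarate, malate, pyruvate and rotenone was similar, although inhibition may have masked a difference."

Blocking complex I does not make your first substrates harmless. Aspartate aminotransferase reversibly converts α-ketoglutarate and aspartate into glutamate and oxaloacetate, and oxaloacetate is a powerful succinate dehydrogenase inhibitor. Your mixture favours its formation, whereas glutamate draws it off. Brain mitochondria may reach only about three-fifths of their glutamate-background rate, or less, and a genotype gap of about a fifth can disappear. Two inhibited samples can pass all your quality checks.

Here is what to run:

1. Load 10 mM glutamate and 2 mM malate, leaving α-ketoglutarate out. This is the decisive change.
2. Measure complex I-linked respiration after adding 2 mM ADP and 10 mM pyruvate.
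3. Inject about 1.5 µM rotenone followed by 10 mM succinate, and wait for a steady rate. Verify the doses by titration.
4. Finish with atractyloside to measure non-phosphorylating respiration.
5. Put the same preparation through your original sequence in the other chamber. Calculate suppression as 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate), and compare genotypes within each background. Do not correct old data with one factor, since the knockout may be suppressed differently.
6. Check the outcome with another glutamate protocol, for example with succinate added before rotenone.

Step 5 is worth the material because the evidence is limited and oxaloacetate is only the probable explanation. Your genotypes may really be alike.

If a deficit appears, a succinate-specific one should spare complex I-linked and complex IV rates and increase the complex I-linked to complex II-linked ratio. Show absolute fluxes too, because respiratory control ratios barely move when both states decline together. Assay succinate dehydrogenase directly before calling the enzyme defective.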